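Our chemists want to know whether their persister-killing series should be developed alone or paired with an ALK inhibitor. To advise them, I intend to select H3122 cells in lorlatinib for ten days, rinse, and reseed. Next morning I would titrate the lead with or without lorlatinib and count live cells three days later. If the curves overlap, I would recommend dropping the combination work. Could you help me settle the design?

Overlapping curves could simply mean that ALK is off in both arms. In ALK1903 persisters, its phosphorylation stays low a day after alectinib removal and is back by about two weeks. Recovery is not established for your line and drug, so the recommendation needs a direct measurement.

Seed extra vehicle wells and harvest them as you add the lead. Blot phosphorylated and total ALK against untreated H3122 and persisters maintained in lorlatinib. Phospho-ERK and phospho-AKT cannot stand in, as both can stay on without ALK activity.

With near-parental phosphorylation, interpret your comparison as planned. With low phosphorylation, repeat the blot at counting and hold the recommendation. Then try sampling over about two weeks of washout, and repeat both arms at the earliest recovery, checking that the cells still tolerate lorlatinib.

Recommend development alone if the lead kills recovered, tolerant cells equally well in both arms. Keep the combination work if killing needs lorlatinib, or if tolerance disappears before you can make that comparison.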